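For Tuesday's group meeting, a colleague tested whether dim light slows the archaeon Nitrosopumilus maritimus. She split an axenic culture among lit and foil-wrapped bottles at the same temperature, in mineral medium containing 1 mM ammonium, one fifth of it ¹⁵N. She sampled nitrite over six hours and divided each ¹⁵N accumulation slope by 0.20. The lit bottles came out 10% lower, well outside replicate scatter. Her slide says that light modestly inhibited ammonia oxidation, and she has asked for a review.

Her conclusion stands. A gap this small would be ambiguous in a seawater community, where grazers and bacteria can replenish a tiny ammonium pool with unlabeled nitrogen at different speeds in each treatment. There she would need to follow ammonium labeling or run parallel bottles with labeled nitrite.

Here a single organism sits in a millimolar supply, and six hours of cellular release cannot appreciably shift its isotopic makeup. Dividing by 0.20 is therefore right for both groups. She should present the slide as it is.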